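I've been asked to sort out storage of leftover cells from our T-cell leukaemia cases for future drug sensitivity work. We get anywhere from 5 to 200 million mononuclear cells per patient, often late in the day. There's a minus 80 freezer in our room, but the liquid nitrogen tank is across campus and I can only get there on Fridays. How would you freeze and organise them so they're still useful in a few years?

Freeze them the day they arrive, hold them at minus 80, and move them to vapour phase nitrogen every Friday, buried in dry ice. A week at minus 80 is fine, but months there cost viability.

Resuspend in cold 90% FBS with 10% DMSO, or CryoStor CS10 if you want serum-free, and get them into the freezer within about ten minutes, in a CoolCell or Mr Frosty for cooling at 1°C per minute. Use 10 to 20 million cells per 1 mL vial, splitting the smallest samples into two 0.5 mL vials. For large samples, add a couple of small test vials and a DNA pellet. If blood arrives too late, keep it unseparated at room temperature, ideally in heparin, process it first thing and record the delay.

Use printed cryogenic labels with coded IDs, and log each vial's position, cell number, viability, tumour percentage, diagnosis, treatment status and consent. Split each patient between two racks, or tanks if possible, and reserve the last vial.

Thaw a test vial from your first few cases, quickly at 37°C with gradual dilution into warm medium containing DNase. Check viability immediately and after 48 to 72 hours, because leukaemic cells can thaw well and still die before a drug assay ends. Plan experiments around recovering half of what you froze.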